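A conditional knockdown is meant to tell you what a protein does. In malaria parasites, you withdraw a drug to deplete a transport protein, and compare with cultures still on the drug. But those controls can already transport poorly, possibly because expression is never fully restored. The shared defect cancels, and the protein looks unimportant.

Any ratio is blind to what its top and bottom have in common. Keep that in mind for this problem.

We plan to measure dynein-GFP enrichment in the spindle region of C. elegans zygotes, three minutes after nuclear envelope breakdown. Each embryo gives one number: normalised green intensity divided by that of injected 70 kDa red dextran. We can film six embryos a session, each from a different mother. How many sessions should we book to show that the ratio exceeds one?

Before you reach for a power calculation, ask what sets the effect size. We have a single reference, and whatever it shares with our sample will vanish. Dextran stands where the parasites on the drug stood. If dynein rises 1.6-fold and dextran, hypothetically, 1.5-fold, you're chasing a ratio of 1.07. You could film for weeks and conclude that dynein merely drifts in.

And dextran really does accumulate in that region, on much the same schedule whatever size is tried. Polyethylene glycol, or PEG, doesn't. You couldn't deduce that from the parasites; it's an observation, on limited evidence, with no known mechanism. So settle the chemistry first. Inject nonreactive rhodamine-PEG, trying 20–40 kDa, and wait at least three hours. Check that intact pronuclei exclude it, and that it plateaus near the cytoplasmic level, as free GFP does. Then run a dynein pilot against PEG, and book your sessions from that pilot's mean and scatter.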